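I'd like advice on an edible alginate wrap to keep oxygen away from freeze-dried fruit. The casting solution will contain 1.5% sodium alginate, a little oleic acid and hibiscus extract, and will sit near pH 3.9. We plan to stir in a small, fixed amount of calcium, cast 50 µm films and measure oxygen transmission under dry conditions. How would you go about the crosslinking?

Start from the fact that your bridges depend on weak acid groups, in a solution close to their pKa. There, a few tenths of a pH unit decide whether many of those groups carry a charge, so the other half of a metal salt can influence how well the metal binds.

Alginate's carboxyls have a pKa near 3.5, much like pectin's. In pectin blends starting at your pH, calcium chloride lowers it to about 3.5, whereas acetate or propionate raises it to 4.4–4.8. If alginate follows suit, the customary chloride could give you a leakier wrap and an unfairly poor opinion of the material.

In pectin, changing the counter-ion at constant calcium can lower oxygen permeance, probably by freeing more carboxylates to crosslink. Even there the findings vary among labs, and for alginate it is only a suspicion, particularly as your extract may buffer the change. Make matched batches using, per mmol of calcium, 186 mg propionate or 111 mg anhydrous chloride. Add each as a dilute solution, slowly and with vigorous stirring, because alginate gels quickly. Record the final pH, test replicate films dry, and multiply permeance by thickness. Adopt propionate if its values are lower.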